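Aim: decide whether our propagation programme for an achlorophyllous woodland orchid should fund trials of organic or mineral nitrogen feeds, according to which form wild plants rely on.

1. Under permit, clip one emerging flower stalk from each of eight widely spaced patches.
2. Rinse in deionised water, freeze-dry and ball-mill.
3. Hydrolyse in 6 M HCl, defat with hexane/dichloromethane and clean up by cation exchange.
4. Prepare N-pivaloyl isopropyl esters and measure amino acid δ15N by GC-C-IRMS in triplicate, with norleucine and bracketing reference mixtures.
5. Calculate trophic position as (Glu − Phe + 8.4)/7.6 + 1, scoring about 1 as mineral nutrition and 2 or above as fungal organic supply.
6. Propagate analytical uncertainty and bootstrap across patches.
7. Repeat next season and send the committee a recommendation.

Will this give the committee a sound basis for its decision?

The whole decision rests on a gap of 7.6 per mil between two scores, so I want to know what else could move the result that far. Analytical errors of roughly 0.5 to 1 per mil on each amino acid amount to only 0.1 to 0.2 trophic units. Hydrolysis converts glutamine to glutamate, but that pooling is normal for this method, and reference mixtures should reveal instrumental drift. Neither worries me much.

The 8.4 constant is more troubling, because it exceeds an entire trophic step. It represents the typical enrichment of phenylalanine in vascular plants, largely because phenylalanine ammonia-lyase preferentially removes light nitrogen when supplying lignin and other phenolics. That enrichment varies by several per mil with the share of phenylalanine consumed. An emerging stalk is building vascular tissue and making phenolics even without chlorophyll, and this drain could rival the flow into protein. If it enriched fungal phenylalanine by roughly 5 to 8 per mil, a true score of 2 would read about 1.3 to 0.9, suggesting mineral nutrition despite wholly organic supply. Conversely, little phenolic synthesis could make a mineral-fed plant score near 2.

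I also doubt that the chemical form survives in this signal. If the fungus delivers mostly glutamine, the orchid can redistribute that nitrogen within hours or days, whereas the stalk draws on reserves accumulated over months. Its rebuilt amino acids could resemble those made from ammonium. Sampling more patches or another season would reproduce the ambiguity more precisely. Even measuring the fungal partner would not establish which feed works, since the fungus could convert mineral fertiliser into organic nitrogen before passing it on.

I am fairly confident that this plan risks directing the money to the wrong feed. I would drop the trophic score as the funding criterion and instead run a small comparison of organic and mineral feeds, at equal nitrogen alongside unfed controls, measuring protocorm growth and survival under the intended propagation conditions.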